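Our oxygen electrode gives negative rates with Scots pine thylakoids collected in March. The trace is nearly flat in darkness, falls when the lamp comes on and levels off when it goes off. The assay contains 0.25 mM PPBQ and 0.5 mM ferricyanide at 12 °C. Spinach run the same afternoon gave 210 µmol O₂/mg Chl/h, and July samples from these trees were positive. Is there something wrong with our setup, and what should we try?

Your setup is probably fine, given the spinach result. Pine thylakoids consume oxygen in the light, apparently around PSI, and your acceptors don't prevent it. By March this uptake is stronger and PSII weaker, so it can outweigh evolution.

Starve the uptake of oxygen. Bubble nitrogen through the buffer and acceptors until the signal reads zero. Add thylakoids in darkness and bubble back to zero, about 10 seconds. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Use the early linear slope, since evolved oxygen feeds uptake again. A trace that rises after purging but falls in air confirms the interference. Purge summer samples too, as air also lowers their rates. Don't rely on DCMU to flatten or correct the trace in air, because uptake continues.

If purging doesn't help, try a boiled sample, where persisting uptake indicates photo-oxidation of lipids and phenolics rather than electron transport. Also illuminate buffer with acceptors alone, since quinones can photoreact, and use a red filter if that trace falls.

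Winter needles may also release inhibitors during grinding. Mix pine and spinach thylakoids, and if the purged rate is well below the sum of the separate rates, isolate with 10% PEG 4000 and 5 mM ascorbate, then wash twice without either, as leftover ascorbate reduces your acceptors.

The best biological check is to measure dark-adapted needle Fv/Fm at collection and after three or four days with shoots in water at room temperature under dim light. Rising Fv/Fm and purged rates would support winter downregulation.

If uptake still dominates, follow DCMU-sensitive DCPIP reduction at 600 nm. Either way, report the electrode values as net oxygen exchange.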